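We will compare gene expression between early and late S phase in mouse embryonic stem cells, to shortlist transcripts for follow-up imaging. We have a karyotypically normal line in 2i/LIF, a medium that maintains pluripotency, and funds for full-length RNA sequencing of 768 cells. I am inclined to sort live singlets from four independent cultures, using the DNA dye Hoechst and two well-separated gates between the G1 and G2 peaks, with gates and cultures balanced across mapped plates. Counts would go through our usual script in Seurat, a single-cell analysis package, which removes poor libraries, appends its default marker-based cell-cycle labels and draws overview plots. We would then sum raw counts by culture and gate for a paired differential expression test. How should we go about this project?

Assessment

With 768 cells spread over four cultures and two gates, we have 96 cells per sample before filtering. Even losing a quarter leaves about 72 to sum, which cuts independent cell-to-cell noise more than eightfold. The paired test correctly treats cultures as replicates, and balanced plates keep batch separate from gate. Four pairs may miss subtle changes, but those would make poor imaging candidates anyway.

Seurat's cell-cycle labels look more doubtful. The default markers are human, and the scores depend on expression across the cells supplied, so a mouse sample consisting almost entirely of S-phase cells risks receiving many misleading G1 or G2/M calls. Where would those errors go? The script only appends the labels, without filtering on them or regressing them out, and we sum raw counts by culture and sorting gate. The labels therefore never enter the comparison and cannot change our shortlist.

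The gates themselves do enter it. Hoechst measures DNA content, so a few G1 cells could fall into the early gate and a few G2 cells into the late one. However, a normal karyotype makes DNA content a sound guide to progress through S, singlet gating removes most doublets, and well-separated gates make swapping early for late unlikely. Modest spillover from neighboring stages is tolerable in a screen followed by imaging.

Replication also changes gene dosage. An already duplicated gene makes up 1.4 times as much of the genome in a cell a quarter through S as in one three quarters through. Expression is partly buffered against this, so we would expect smaller shifts in RNA, and whatever remains is a real difference in relative abundance between the stages.

None of these concerns warrants changing the project, and we can be fairly confident in running it as proposed. We sort the balanced plates, apply the usual script, test the summed counts with culture as the pairing factor, and take the strongest consistent differences to the microscope.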